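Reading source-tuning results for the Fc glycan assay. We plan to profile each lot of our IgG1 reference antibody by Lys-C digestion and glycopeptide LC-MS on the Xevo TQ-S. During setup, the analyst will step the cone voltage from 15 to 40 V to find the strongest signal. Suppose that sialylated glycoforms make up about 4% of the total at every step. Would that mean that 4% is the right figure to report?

No. This glycopeptide can fragment in the source, understating sialylation, while cone tuning makes no significant difference.

1. Separate the native smaller glycoforms chromatographically, so that they aren't counted as fragments.
2. At a sialylated parent's retention time, integrate the parent (P) and the form lacking one sialic acid (D). F = D/(D + P) measures that loss directly.
3. Lower desolvation temperature, desolvation gas flow and capillary voltage together, watching F and P. These reduce fragmentation, with capillary voltage mattering least.
4. Remeasure sialylation once F and other sugar losses are negligible, and report that figure.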